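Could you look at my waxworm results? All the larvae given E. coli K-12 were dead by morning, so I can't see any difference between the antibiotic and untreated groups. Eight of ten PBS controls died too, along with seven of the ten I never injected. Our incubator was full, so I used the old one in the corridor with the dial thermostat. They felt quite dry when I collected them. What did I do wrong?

The corridor incubator most likely overheated and dried them out. With seven of ten uninjected larvae dead, neither your injections nor the E. coli can be the main cause, and the run tells you nothing about the antibiotic. Old dial thermostats can be well off or overshoot overnight. The other real possibility is a poor batch, weakened by age or by chilling in transit or storage.

To tell these apart, put ten untouched larvae in that incubator overnight beside a min/max thermometer, and ten from the same batch in a trusted one at 37°C. Deaths only in the corridor point to the incubator. If both groups die, or the stock is already darkening, order fresh larvae.

For the repeat, borrow reliable incubator space and use vented Petri dishes lined with filter paper, away from the heater or fan, with a tray of water nearby. Choose active, cream-coloured larvae of about 250 to 350 mg, unrefrigerated and within a week of delivery. At least nine of ten should survive in each control group.

Before adding the antibiotic, try roughly 10^5, 10^6 and 10^7 CFU per larva in 10 µL, aiming for 60 to 80% mortality over two to three days. K-12 is only weakly virulent, so you may need a pathogenic strain to get enough killing.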